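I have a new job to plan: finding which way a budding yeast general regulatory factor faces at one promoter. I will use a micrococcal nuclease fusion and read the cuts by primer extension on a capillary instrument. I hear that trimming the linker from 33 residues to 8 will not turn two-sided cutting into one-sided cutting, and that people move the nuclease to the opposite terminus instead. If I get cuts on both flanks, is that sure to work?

No, I can only count it as worth trying. Opposite termini can give different patterns, but that evidence involves a plasmid-expressed N-terminal fusion, so expression could be responsible. Trimming offers me the same cuts or possibly none, and a capillary readout cannot change where the enzyme cuts.

I need an early sample, at around 30 seconds. One-sided cleavage there would give me orientation, whereas symmetry would leave it unresolved. I will use 33 residues and, if both flanks are cut, try the other end without promising anyone an answer.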